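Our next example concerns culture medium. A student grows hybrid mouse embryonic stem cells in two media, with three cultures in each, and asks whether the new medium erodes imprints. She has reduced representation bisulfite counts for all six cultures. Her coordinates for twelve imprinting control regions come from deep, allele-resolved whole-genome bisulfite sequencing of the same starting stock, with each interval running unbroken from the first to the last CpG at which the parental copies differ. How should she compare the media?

An imprinting control region is methylated on one parental copy, so it reads near 50% for as far as the imprint extends, whatever a database says about its ends. That matters when you borrow coordinates. A catalogue may cut one region in two or end it early, and a sequenced patch can land in the omitted part. You would then inspect gaps and flanks, and merge or extend wherever the imprint pattern continued.

But consider where her coordinates came from. She has the parental difference mapped CpG by CpG, in this very stock, with the surrounding DNA sequenced too. Each interval already spans the whole region. She should simply keep the CpGs inside it.

First, she retains sites with at least 20 reads in all six cultures, so that every culture is judged on the same positions. Second, she intersects those sites with her twelve intervals. Third, she calculates methylation at each site as 100 times the methylated reads divided by the total reads. Fourth, she averages those percentages within each region for each culture. Every retained site counts, because choosing only significant ones would exaggerate the difference.

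Fifth, she checks that the cultures in the standard medium remain near 50%. If they have drifted far from that, they no longer represent an intact imprint at that locus. Finally, she compares the media, treating cultures as the replicates, and reports the scores, their differences and the number of CpGs behind each. A consistent fall from about half towards zero indicates imprint loss.

What if an interval has no adequately covered sites? Then she reports it as unassessable and, if it matters, runs a targeted assay. Widening it would only bring in DNA that her own map places outside the imprint.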